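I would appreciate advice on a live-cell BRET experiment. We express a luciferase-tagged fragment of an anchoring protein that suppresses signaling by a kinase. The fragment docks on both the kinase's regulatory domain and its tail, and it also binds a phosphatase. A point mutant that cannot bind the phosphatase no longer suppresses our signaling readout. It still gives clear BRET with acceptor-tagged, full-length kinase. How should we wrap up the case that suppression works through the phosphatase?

BRET reports proximity, and one docking site can keep donor and acceptor close after the other has failed. Your mutant could therefore have lost the kinase contact responsible for suppression while still giving a clear signal.

Put your effort first into two more acceptors, one lacking the regulatory docking region and one lacking the tail. Measure wild-type and mutant donors against both and against full-length kinase. Keep expression ratios comparable, check localization, and include a noninteracting acceptor to define background. Compare the two donors on the same acceptor, since a deletion can alter BRET through geometry alone. If the wild type gives a signal where the mutant falls to background, the remaining contact is probably damaged. If neither gives a signal, that acceptor is uninformative.

Use exactly the fragment that you tested for suppression, including its tag. A smaller docking domain may respond differently to the mutation.

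Next, disable whichever contact the mutant retains in an otherwise wild-type fragment, and measure signaling. If suppression persists, that contact is unnecessary. The phosphatase is still not established as the cause, because the other docking site remains.

Follow with a truncation series, recording kinase association, phosphatase association and suppression for every member. A truncation that suppresses without the phosphatase weakens your model, although the phosphatase could still contribute in the longer fragment. Do not assume that everything that docks will suppress.

Last, test whether kinase lacking the suspect docking region becomes insensitive, provided it still signals measurably in matched cells. Check another pathway served by the phosphatase for broad effects.

You can assign the phenotype to phosphatase binding if both kinase contacts survive separately. If one is lost too, report both defects and say that either or both may explain the loss of suppression. Avoid claims about affinity or direct contact from these cellular signals.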